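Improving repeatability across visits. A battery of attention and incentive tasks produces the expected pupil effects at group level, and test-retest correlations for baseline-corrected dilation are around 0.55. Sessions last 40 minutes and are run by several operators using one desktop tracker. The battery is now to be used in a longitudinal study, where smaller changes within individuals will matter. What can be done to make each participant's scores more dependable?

Start by comparing split-half reliability within a visit with your 0.55. If it is similarly low, trial noise is the limit, so drop the weakest tasks and give their time to the best. Doubling trials could bring you to about 0.7.

If it is above roughly 0.8, concentrate on differences between visits. Fix measured lighting, chinrest position and time of day, allow five minutes of adaptation, script the instructions, and keep each participant with one operator. Ask for consistent sleep and caffeine.

Either way, combine related tasks into a composite and favour overall dilation where it answers your question, since condition differences are usually less reliable. For cued, predictable targets, dilation slope from about 700 ms before onset to 200 or 300 ms after may capture late preparation better than mean size, but check that it is more repeatable before switching. A practice visit reduces novelty effects, and averaging two sessions per time point helps further. Retest about 30 people to estimate the smallest detectable individual change.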